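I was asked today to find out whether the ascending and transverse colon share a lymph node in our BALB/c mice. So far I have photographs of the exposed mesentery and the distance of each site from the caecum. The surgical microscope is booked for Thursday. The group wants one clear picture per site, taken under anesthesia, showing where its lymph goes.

Above all, I must get Chinese calligraphy ink, preferably AMI. Injected subserosally, 10 µl should remain at the site and blacken its node in seconds. Our India ink looks equivalent, but like graphite it sits there without visibly draining, so I would record a false negative. Evans or Chicago blue at 2% would spread, perhaps making separate territories look shared. Since this ranking is qualitative and brands may differ, I'll try my bottle in the ileum first. I want a compact spot, with a dark vessel and node inside a minute.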